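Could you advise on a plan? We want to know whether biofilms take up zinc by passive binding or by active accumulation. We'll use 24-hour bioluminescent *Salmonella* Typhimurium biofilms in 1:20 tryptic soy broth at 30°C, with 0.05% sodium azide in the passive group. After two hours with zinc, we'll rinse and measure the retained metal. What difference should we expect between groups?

Your comparison depends on a control that is inactive by name only, until someone measures it. Reduced activity can still add up to a large signal when the product collects over time. Uninduced yeast, for instance, can blot as darkly as induced ones if they are strong secretors, probably because leaked protein gathers on the membrane until staining saturates.

At 0.05%, your biofilms will still be metabolising. If they accumulate zinc actively, I would suspect a misleadingly small difference, leading you to overestimate passive binding.

In your conditions, shutdown takes roughly 6% (w/v) azide for two hours. Why so much is needed is unsettled. Try concentrations from 0.5 to 10%, following luminescence every 15 minutes, and keep the lowest fully suppressing dose present during uptake. Weigh it in a hood, since the amounts can be lethal, and wash thoroughly before any acid digestion. Biomass stays intact at 6%, but salt and azide may alter zinc binding, so include 5.4% sodium chloride and check binding to killed biofilms with and without azide. Most importantly, remove azide from some wells before adding zinc. Active uptake should then recover.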